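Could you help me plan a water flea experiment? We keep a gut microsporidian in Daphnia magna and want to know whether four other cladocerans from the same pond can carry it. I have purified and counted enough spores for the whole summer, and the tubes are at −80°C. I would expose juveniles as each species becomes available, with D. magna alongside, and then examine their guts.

Schedule each exposure on a purification day, and use spores that have never been frozen. Stored spores may still infect an easy host such as D. magna after losing the ability to infect a marginal one, so your control could pass while you miss a carrier.

Keep infected cultures going and have juveniles ready. Purify, remove animals and eggs, count, and dose that day. Give all species equal doses, with two or more clones each, plus a higher dose, D. magna, and unexposed jars. Species that arrive later need their own preparation and controls. Score at your parasite's usual interval, and look at negatives again later.

Any infection from your frozen tubes counts, but their negatives need repeating. If none of n animals is infected, report an approximate 95% upper bound of 3/n, along with the inoculum's age and history.

This precaution comes from limited evidence in nematodes, and microsporidia differ in cold tolerance. To check yours, compare one preparation fresh and after a summer's storage, using the same dose and your least susceptible confirmed host clone.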